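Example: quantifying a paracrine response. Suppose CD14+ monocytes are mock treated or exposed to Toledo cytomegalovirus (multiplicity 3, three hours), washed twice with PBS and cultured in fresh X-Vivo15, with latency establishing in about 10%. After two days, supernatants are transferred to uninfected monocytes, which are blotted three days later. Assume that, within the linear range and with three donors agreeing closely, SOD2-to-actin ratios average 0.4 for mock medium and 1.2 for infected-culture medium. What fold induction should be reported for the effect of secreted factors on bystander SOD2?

The ratio is 1.2 divided by 0.4, so what needs thought is whether that change can be credited to secreted factors.

The main alternative is leftover inoculum, since virions can trigger NF-κB signalling in monocytes and SOD2 responds to that pathway. As a rough estimate, if each removal of liquid leaves 5 to 10% behind, removing the inoculum and washing twice leaves a thousandth or less of the free virus. Even allowing a few percent of the input to detach from cells later, recipients at a similar density would see a multiplicity of around 0.1 or less, before two days of decay at 37 °C. Undifferentiated monocytes should add essentially no new virus in that time. Noninfectious particles can also signal, but they are washed out alongside the rest. This small remainder would have to triple SOD2 across the whole culture, which is much less likely than an effect of cytokines accumulated over two days from cells that received the full dose. Virion-depleted supernatant would test this directly if you need to.

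It might also be tempting to correct for only 10% of cells becoming latent. That would be unjustified, because the recipients respond to the pooled medium, their response need not be proportional to dose, and exposed cells that never became latent can secrete too. The 10% limits what you can say about the source of the factors, but it does not enter the calculation.

I would report a threefold induction of SOD2, a 200% increase, in uninfected monocytes given medium from virus-exposed cultures relative to mock medium. Calculate the ratio within each donor to show the spread, and attribute the effect to the exposed culture as a whole, without assigning it specifically to the latent cells.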